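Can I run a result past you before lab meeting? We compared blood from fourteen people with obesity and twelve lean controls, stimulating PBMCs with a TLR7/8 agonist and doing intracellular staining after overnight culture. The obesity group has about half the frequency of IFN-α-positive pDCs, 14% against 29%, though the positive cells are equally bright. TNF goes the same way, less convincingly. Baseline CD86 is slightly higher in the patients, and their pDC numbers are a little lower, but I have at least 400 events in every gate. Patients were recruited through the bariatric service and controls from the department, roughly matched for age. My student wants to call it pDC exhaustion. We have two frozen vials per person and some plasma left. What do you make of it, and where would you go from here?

It's a plausible difference, but I'd call it a reduced frequency of IFN-α-producing pDCs. Exhaustion implies a lasting defect from chronic stimulation, which slightly higher CD86 doesn't establish. Your event counts are adequate for an effect this size, provided it holds across donors.

My first concern is recruitment. Clinic blood often waits longer than blood from colleagues, and pDC function can fall within a few hours. Before lab meeting, plot each donor's response against time to processing, viability and run date. Check sex too, since women tend to make stronger TLR7 responses, along with diabetes, metformin, steroids and preoperative dieting.

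Next comes timing, because an overnight readout can confuse a weaker response with a briefer one or poorer survival. Check when your brefeldin A went in. IFN-α secreted before the block is lost to staining, so a late block would undercount whichever group stops sooner. Your groups may not differ that way, but an early block will help you tell.

I'd use one vial each, thawing patients and controls together and resting them for two hours. Stimulate about a million cells per well for six hours with medium or your agonist (around 1 µg/mL if R848), adding brefeldin A after two hours, since adding it immediately can suppress IFN-α. If cells allow, include CpG-A to test TLR9 (it's slower, so may need a later block and harvest), with a parallel overnight well without brefeldin for secreted IFN-α. Pilot this on spare healthy cells, as pDCs freeze poorly, and gate generously because BDCA-2 falls with activation.

If the gap persists, the question is whether the defect lies in the pDCs or their surroundings. Fewer pDCs means less type I interferon feedback, which could itself reduce the responding fraction, and monocyte products can also inhibit them. Save the second vial for sorted pDCs at equal numbers or, if yields are too low, an IFN-β priming test. Meanwhile, culture healthy PBMCs in 10 to 20% patient or control plasma. Transferred suppression would suggest a soluble factor, whereas a defect surviving purification would make your student's idea more credible.

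If handling turns out to track completely with group, frozen cells won't resolve it. You'd need a few fresh pairs, bled and processed side by side.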